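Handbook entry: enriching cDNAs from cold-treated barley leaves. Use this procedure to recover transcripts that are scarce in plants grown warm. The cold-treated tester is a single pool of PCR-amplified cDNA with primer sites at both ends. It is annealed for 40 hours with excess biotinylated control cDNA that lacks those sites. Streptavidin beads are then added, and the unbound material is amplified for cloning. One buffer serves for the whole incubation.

Every tester strand here is already amplifiable. Long incubations endanger libraries when leftover strands must pair in a second hybridization to acquire both adapters, which then calls for extra polyethylene glycol. This procedure has no such requirement, so keep the usual buffer.

1. Complete the 40 hours, because shared sequences need time to find driver.
2. Capture the biotinylated material, which removes driver and any tester paired with it.
3. Amplify the supernatant, since it holds the wanted strands.
4. Compare a cold-induced marker with shared transcripts to verify enrichment.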